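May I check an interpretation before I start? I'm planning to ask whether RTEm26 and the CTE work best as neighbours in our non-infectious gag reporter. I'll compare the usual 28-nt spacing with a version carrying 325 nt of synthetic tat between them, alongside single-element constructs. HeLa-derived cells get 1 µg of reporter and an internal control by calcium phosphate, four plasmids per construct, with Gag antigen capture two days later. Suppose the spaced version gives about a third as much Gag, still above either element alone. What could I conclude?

A spacer experiment borrows its logic from inserting neutral DNA between protein-binding sites, where the insert does little except add distance. Here the insert is transcribed, so the method relies on its being quiet as RNA. It must leave both export elements folded and bring no strong splicing, polyadenylation or decay signals.

Synthetic tat is a reasonable candidate. Assuming that it is the usual recoded sequence, recoding tends to remove native viral processing signals. Downstream of the gag stop codon it should be essentially untranslated, so Tat protein is an unlikely influence. An extra 300 nt or so is also a small addition to this transcript and is unlikely to cost threefold through length alone.

Misfolding or an accidental regulatory signal deserves more thought, since no RNA is wholly inert. To explain the result, it would have to remove about two thirds of the output. Both elements form stable local structures that function in varied transcripts, and an unrelated sequence is unlikely to offer enough complementarity to displace them. Output above either single element also suggests that both still contribute, although it cannot exclude partial impairment. A modest sequence effect is plausible, but one accounting for the entire drop is less likely.

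The reasonable conclusion is that RTEm26 and the CTE work better as neighbours in this reporter: separation by 325 nt reduces Gag about threefold while preserving some benefit of having both. That remaining benefit counts as synergy only if it exceeds the sum of the background-corrected single-element values. Gag antigen does not reveal whether export, stability or translation changed, and two spacings do not define an optimum. The comparison can proceed as planned, with an unrelated spacer of equal length being the natural extension for a general claim about distance.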